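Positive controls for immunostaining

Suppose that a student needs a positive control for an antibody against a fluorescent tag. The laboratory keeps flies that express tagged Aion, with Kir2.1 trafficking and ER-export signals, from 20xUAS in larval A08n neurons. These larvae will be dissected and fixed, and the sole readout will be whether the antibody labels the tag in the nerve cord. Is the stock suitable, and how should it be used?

Stain the 20xUAS nerve cords alongside the test samples, using the same fixation, antibody dilutions and imaging settings. Labeling of the expected neurons then shows that the procedure detects the tag.

This construct causes trouble in behavioral work, where its expression in A08n impairs nociceptive responses before activation and 5xUAS is the better starting point. Here the animals only supply tagged protein in fixed tissue, so their behavior has no bearing on the result, and plentiful tag is helpful. The student should use the existing stock as it is.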